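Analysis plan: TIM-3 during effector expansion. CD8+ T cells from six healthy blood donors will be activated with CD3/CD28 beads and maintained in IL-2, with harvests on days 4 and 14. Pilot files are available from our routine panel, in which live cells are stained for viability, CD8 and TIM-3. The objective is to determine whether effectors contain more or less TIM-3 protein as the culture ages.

Surface and total TIM-3 will be separate endpoints. Late effectors can hold much of this protein internally, so the routine panel could show a decline while cellular content increases.

At each harvest, cells labeled with fixable viability dye and anti-CD8 will be divided in two. Both portions will receive saturating anti-TIM-3 on ice before washing, fixation, permeabilization and serum blocking. One will then receive the same conjugate again (total), and the other buffer (surface). The second stain will be titrated against TIM-3-negative cells.

Subtracting identically processed fluorescence-minus-one medians from sample medians will give surface signal S and total signal T. We will report S(day 14)/S(day 4) and T(day 14)/T(day 4) for every donor. Conclusions about protein content will rest on T. Declining S/T will be taken to suggest an inward shift, but only as a relative index because fixation alters binding.

Evidence for this pattern is limited, and the paired assay needs validation. We will therefore check totals by immunoblotting lysates from both harvests, and location by confocal microscopy.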